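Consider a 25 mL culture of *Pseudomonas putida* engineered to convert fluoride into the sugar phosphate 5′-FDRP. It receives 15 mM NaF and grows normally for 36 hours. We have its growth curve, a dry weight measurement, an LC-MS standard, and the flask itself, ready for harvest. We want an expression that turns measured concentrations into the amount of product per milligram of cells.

Count the product in the medium first, because that is probably the largest term. The reason follows from how the sample forms.

Product arises inside cells, where its charge retains it only while membranes are intact and nothing exports it. Fluoride can make some cells leaky while the others keep optical density rising. Whatever escapes accumulates for 36 hours in a volume far exceeding that of the cells, so even a submicromolar solution can hold most of it.

Harvesting divides the total T among medium, wash, and pellet, giving T = M + W + P. A fraction containing amount A, recovered with efficiency r into volume V, reads as concentration c = rA/V. Hence A = cV/r, with r obtained by spiking before processing. Scale every amount to the whole culture.

The yield is then T divided by dry weight, and the extracellular share is M/T. A pellet assay returns only P. Replacing an unquantifiable P with its quantification limit enlarges the denominator, making the share a lower bound.

No precise split is established, so measure yours. This balance cannot distinguish leakage from export.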